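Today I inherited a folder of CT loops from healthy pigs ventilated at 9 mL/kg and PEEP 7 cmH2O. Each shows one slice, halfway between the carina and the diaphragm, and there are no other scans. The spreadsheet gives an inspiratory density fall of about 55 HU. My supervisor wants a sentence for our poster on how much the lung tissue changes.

Am I looking at the same tissue twice? Not quite, since inspiration moves lung tailwards. In pigs, the lung just cranial to this plane is denser, by around 3 HU/mm, so its arrival cancels some of the fall. I will write, "Density fell by about 55 HU in a fixed plane, probably underestimating the tissue's own change."

I need that "probably" because other groups' findings vary. Next session I will check the cranial density gradient in three adjacent slices during ventilation, get caudal displacement from registered volumes, and subtract their product from the inspiration-minus-expiration change.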